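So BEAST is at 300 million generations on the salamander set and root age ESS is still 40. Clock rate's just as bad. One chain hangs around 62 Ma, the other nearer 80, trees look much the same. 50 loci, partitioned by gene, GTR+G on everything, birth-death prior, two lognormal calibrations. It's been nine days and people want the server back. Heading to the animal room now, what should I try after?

I'd stop it and give the server back, keeping the logs and state files. Most likely rate and root age are trading off, since sequences only constrain their product. Plot one against the other in Tracer. If both chains share a ridge at similar likelihoods, add or upweight an up-down operator on rate and tree height, and set a defensible soft root maximum and realistic rate prior.

Separate clouds suggest conflicting calibrations. Check offsets and log versus real-space means, sample from the prior, then try each calibration alone on ten loci.

If clocks are unlinked across genes, link them and merge similar partitions under HKY+G. Aim for two agreeing chains with ESS above 200.

Failing that, fix the topology and use MCMCTree's approximate likelihood, which usually takes hours.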